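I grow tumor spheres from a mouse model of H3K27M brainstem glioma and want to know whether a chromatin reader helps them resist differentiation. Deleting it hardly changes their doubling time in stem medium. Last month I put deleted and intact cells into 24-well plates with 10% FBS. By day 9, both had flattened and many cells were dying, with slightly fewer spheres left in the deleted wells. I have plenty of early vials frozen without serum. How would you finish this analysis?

I would repeat it in flasks and score it at four to five weeks. Both genotypes can flatten and die at first. Only after two to three weeks of increased death may intact cells produce new floating spheres, so day 9 could miss an all-or-none difference. This approach rests mainly on two H3K27M lines, so pilot your intact mouse cells to confirm regrowth and choose the scoring day.

1. Thaw cells that have never met serum. Acquired resistance takes about ten weeks to fade.
2. Put one million dissociated cells in each uncoated T25 with DMEM/F-12 and 10% FBS, omitting B27 and growth factors. Small wells may contain too few resistant cells. Maintain stem-medium flasks to check general fitness.
3. Carry on through the dying phase without passaging. Feeding is not optimized, but try half changes twice weekly, always returning the floating cells.
4. Photograph weekly. On the scoring day, count floating spheres in ten random fields per flask, in three independent experiments. Multiply the mean per field by flask area divided by field area.
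5. Take RNA at baseline, on day 3 and at week 10. At the last harvest, keep spheres and attached cells apart, and measure your protein, Olig1 and Fn1. Attached intact cells may silence the gene and pass for deleted cells.
6. At weeks eight to ten, replate each fraction in both media, following viability and spheres for a month. Attached controls may rebound quickly, while deleted cells may recover late or never.
7. Repeat with 10 to 20 cultures grown from one to three cells each. Regrowth in nearly all controls favors plasticity over a resistant subclone.
8. Restore the gene, in guide-resistant form if you used CRISPR. Rescue may be partial.

If intact cells make no spheres after a few months, this readout cannot answer your question in this model.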